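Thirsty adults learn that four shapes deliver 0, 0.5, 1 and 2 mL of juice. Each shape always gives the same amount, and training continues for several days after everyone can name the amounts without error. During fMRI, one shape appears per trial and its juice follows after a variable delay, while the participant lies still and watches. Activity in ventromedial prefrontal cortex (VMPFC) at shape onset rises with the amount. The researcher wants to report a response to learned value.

**1. When can a VMPFC value effect in a learning task be misleading?**

It can mislead when people choose between options whose worth they are still discovering. As the chosen option's value climbs, so does their confidence that they chose correctly, and VMPFC activity correlates with both. Such tasks need a confidence rating on each trial, entered alongside chosen value in one GLM with both z-scored.

**2. Does that concern apply to these shapes?**

It does not. Participants only watch, so there is no decision to feel more or less sure about. The pairings are also fixed and thoroughly learned, making the smallest amount as predictable as the largest. Asking whether they picked the better option would be meaningless.

**3. How should the researcher proceed?**

She should use the ordinary parametric analysis. She models shape onset and juice delivery separately, modulates onset by the predicted amount, and tests that coefficient against zero across participants in an independent VMPFC mask. If it is reliably positive, she can report that activity scales with the learned reward, as she intended.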